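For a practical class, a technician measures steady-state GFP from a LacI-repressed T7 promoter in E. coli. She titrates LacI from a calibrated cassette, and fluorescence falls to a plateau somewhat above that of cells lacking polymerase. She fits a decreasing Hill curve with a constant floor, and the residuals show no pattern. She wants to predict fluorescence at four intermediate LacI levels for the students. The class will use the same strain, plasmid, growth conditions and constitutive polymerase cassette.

Question 1. When does a constant floor give wrong predictions for this kind of promoter?

Answer. It fails when carried to another core or polymerase level. Leak above background is δx, where δ belongs to the repressor and operator arrangement, and drive x = T/K_A is polymerase level over the core's activation constant. Tenfold more drive gives roughly tenfold more leak, even at saturating repressor.

Question 2. Does that affect the technician's predictions?

Answer. It does not. The class uses the same core and polymerase supply under the same conditions, so drive never changes. Background plus leak is a single number, which her fitted floor already captures. Separating the two would change none of her predictions.

Question 3. How should she calculate the four values?

Answer. She should use her ordinary fit, G = F + A/[1 + (R/K)^n], where F is the floor, A is the repressible range, K is the half-repression level and n is the steepness. She inserts each calibrated LacI level R, staying within the measured range, and uses the scatter among her replicates to tell students what agreement to expect.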